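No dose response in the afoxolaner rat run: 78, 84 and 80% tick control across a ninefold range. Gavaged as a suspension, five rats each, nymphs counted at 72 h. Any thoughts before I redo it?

My best bet is that all three doses are on the plateau, and the missing 20% comes from the count. Afoxolaner kills after feeding starts, and dead nymphs can stay attached and look alive. With five rats per group, 78, 84 and 80% are indistinguishable.

In order, I'd check:

1. Scoring. If you counted attached ticks, cage rats singly over water next time and collect repletes until feeding ends. Base efficacy on repletes per rat against controls, then on molting, since attachment doesn't tell you which ticks finish feeding. Remove any still attached and score them as live, moribund or dead, using warmth, breath and a prod. Hold survivors at high humidity and rescore after 24 hours.
2. Dose range. If even your lowest dose was near the dog dose of 2.5 mg/kg, go down. Try 0.03, 0.1, 0.3, 1 and 3 mg/kg plus vehicle, overlapping one previous dose.
3. Formulation. Afoxolaner is poorly water soluble, so absorption from a suspension can level off, and settling makes dosing uneven. Look at each rat's count, since one underdosed animal can supply most of a group's survivors. Use a solution in a tolerated vehicle, such as one based on PEG 400, or stir continuously while drawing doses.

Before repeating, check the dilution records and assay any saved plasma. Rising concentrations with flat efficacy point to scoring or a plateau, while flat concentrations point to delivery. If you have none, bleed at about 2 to 4, 24 and 72 hours next time.

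Add a 24 hour count too, since speed of kill often separates doses that look identical by 72.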